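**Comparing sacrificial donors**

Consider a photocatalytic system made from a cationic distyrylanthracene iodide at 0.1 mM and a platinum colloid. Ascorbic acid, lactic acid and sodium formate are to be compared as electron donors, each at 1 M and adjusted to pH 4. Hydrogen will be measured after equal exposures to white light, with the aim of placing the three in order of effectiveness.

A donor can be judged fairly only when the catalyst is present in its active state. High solute concentration does not guarantee this. In 1 M ascorbic acid, at least one such dye stays dissolved and gives no detectable hydrogen, although adding 25 mM sodium iodide produces active aggregates.

Test each donor twice, with either 1 M sodium iodide or water at 25 µL per mL of final mixture. Mix promptly and omit annealing. Examine glow and scattering alongside hydrogen, since salt may act differently in the other media. Rank each donor by its better preparation, and reject none until it has been tested with aggregates.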